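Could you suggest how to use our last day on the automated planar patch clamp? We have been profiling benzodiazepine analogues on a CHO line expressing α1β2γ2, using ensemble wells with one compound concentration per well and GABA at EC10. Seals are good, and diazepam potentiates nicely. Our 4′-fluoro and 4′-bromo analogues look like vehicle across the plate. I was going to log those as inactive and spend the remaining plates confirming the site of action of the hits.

Reserve wells for those two analogues. Potentiation at the benzodiazepine site can offset inhibition elsewhere, and limited evidence makes 4′-halogenated compounds particular suspects. Lay out each at 1–3000 nM, with and without 3 µM flumazenil, pre-applying both drugs. Flumazenil removes the classical potentiation and leaves any inhibition visible. Divide the currents in that arm by the GABA-plus-flumazenil response, correcting for rundown with time-matched wells. Across at least four independent runs, look for a concentration-dependent fall whose plateau confidence interval excludes 1. Report that as unmasked inhibition, consistent with opposing actions.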